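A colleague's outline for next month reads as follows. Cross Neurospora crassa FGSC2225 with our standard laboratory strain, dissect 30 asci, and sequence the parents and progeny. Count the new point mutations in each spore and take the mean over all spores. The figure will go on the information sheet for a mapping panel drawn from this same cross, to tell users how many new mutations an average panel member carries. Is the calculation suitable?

Yes, it is. FGSC2225 does call for a moment's thought, because its genome shows very little repeat-induced point mutation (RIP) even when its mate is proficient. Nearly all the new mutations in such a cross arise on the mate's chromosomes. That causes trouble when someone presents the mean of the two parents as the typical rate for a proficient genome, since it comes out at about half the proficient parent's value.

Your sheet, however, describes what an average spore inherits from this particular cross. Each spore receives about half its genome from each parent, together with whatever mutations those segments carry. The panel members will be produced in exactly the same way as the spores you sequence, so a small contribution from FGSC2225 is a real part of the answer, whatever its cause. Quoting only the laboratory parent's mutations per ascus would overstate what users receive.

Add up the new mutations carried by each sequenced spore, divide by the number of spores, and put that mean on the sheet with the names of both parents.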